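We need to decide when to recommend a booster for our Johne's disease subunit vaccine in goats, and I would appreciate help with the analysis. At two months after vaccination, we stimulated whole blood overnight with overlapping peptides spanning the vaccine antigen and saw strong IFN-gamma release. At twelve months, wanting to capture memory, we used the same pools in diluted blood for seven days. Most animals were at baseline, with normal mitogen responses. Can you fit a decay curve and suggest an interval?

IFN-gamma builds up over a week when antigen keeps stimulating dividing T cells. In whole blood, peptides probably degrade too soon, so your apparent waning could be an assay artifact. Don't fit the curve yet. Rebleed the goats and repeat the original overnight peptide assay for a comparable time point. For seven-day memory cultures, use low-endotoxin recombinant protein at 5 µg/mL. Findings on this are preliminary, differ among labs and may not extend to goats, so compare both formats at both durations in recently vaccinated and unexposed animals before choosing an interval.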